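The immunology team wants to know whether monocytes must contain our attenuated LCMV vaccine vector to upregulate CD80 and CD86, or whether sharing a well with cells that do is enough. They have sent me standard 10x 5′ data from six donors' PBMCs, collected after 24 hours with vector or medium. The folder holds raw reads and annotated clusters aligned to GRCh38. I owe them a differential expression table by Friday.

Everything hangs on labeling vector status cell by cell, because comparing exposed wells with mocks would mix carriers with bystanders. I could easily declare that impossible without custom primers, given that LCMV transcripts aren't polyadenylated. That would throw away the answer. Unmodified oligo-dT picks them up well enough that something like one monocyte in three should be positive at this point, depending on dose and donor.

First I'll rebuild GRCh38 with the NP, GP, L, Z and transgene coding sequences as genes and recount all samples. Any vector count makes a cell provisionally positive. Mocks should have none, but they can't reveal ambient viral RNA, so I'll examine lymphocytes and empty droplets from exposed wells and raise the cutoff if needed.

Then I'll sum host counts per donor for positive, exposed negative and mock monocytes, and compare those groups with donors paired. Induction in both exposed groups would suggest a bystander effect, whereas induction confined to positives would tie it to carrying vector. I'll flag that missed infections among the negatives could mimic some bystander response.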